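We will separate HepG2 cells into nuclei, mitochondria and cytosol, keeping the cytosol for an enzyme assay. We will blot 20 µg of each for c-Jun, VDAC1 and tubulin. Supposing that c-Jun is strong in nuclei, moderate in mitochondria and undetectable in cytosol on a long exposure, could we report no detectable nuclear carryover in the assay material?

One protein stands for a whole compartment in this draft. When such a marker also lives elsewhere, it signals contamination where there is none. Since c-Jun resides in HepG2 mitochondria too, its band there cannot establish nuclear carryover, and judging that fraction would take histone H3.

However, only the cytosol is being assayed. A second home for c-Jun can add a band, but cannot erase one contributed by stray nuclei. The blank lane keeps its usual meaning, and the conclusion would stand.

1. Run the blot as drafted.
2. Confirm that c-Jun is strong in nuclei and absent from the tubulin-rich cytosol.
3. Report no detectable nuclear carryover in the cytosol, and begin the assay.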